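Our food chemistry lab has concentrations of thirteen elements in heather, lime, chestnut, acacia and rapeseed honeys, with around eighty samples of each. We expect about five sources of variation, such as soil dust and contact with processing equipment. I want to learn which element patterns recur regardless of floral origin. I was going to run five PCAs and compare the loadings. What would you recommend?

I would estimate all five honeys in one model. Independent PCAs each chase their own noise, and rotation can leave general and floral patterns entangled. A pattern that is exactly the same in every honey will therefore often fail the usual .95 congruence threshold.

Autoscale within honey type, then fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with loadings C identical across types and s columns Bᵢ particular to each. Start from pooled PCA and its residuals. Alternate between scores, Fᵢ = √nᵢ·UVᵀ from the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ for nᵢ samples, and loadings, found by regression on those scores using all samples for C and one type for Bᵢ.

Holding the total at five components, let s run from zero to five. Find where explained variance levels off. The columns still in C cost little to share, so these are your recurring patterns. Rotate them apart from the rest.

Merely similar patterns can land in C, and performance with so few groups is not established. Check by repeating with six components and with random halves of your samples.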